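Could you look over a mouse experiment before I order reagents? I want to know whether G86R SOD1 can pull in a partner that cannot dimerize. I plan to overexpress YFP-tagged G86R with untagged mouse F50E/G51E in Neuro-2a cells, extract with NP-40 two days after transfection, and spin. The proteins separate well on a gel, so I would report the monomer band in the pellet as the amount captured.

That band could be there without any G86R. Transiently overexpressed F50E/G51E becomes detergent-insoluble unaided, probably through loss of dimerization, and this happens with both mouse and human proteins. In HEK293FT cells the human one roughly matches the aggregating mutant A4V by 48 hours, even though its fluorescent fusions look soluble, so pictures cannot supply your baseline.

Find out what happens in Neuro-2a by expressing your exact monomer, wild type and G86R separately. Keep your intended DNA dose, detergent and harvest time, and compare pellet-to-supernatant ratios over three repeats. If the monomer sits near wild type and rises with G86R at equal total DNA, you can report induced insolubility.

If it sits well above, see whether less plasmid helps by repeating the fractionation. Should it stay high, measure it with and without G86R at 24 and 48 hours. Avoid subtracting a constant, since co-expression can even reduce early pelleting. You would then need separate evidence of association, bearing in mind that mouse monomer fusions form inclusions by themselves.

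Run the three single transfections before the co-expression.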